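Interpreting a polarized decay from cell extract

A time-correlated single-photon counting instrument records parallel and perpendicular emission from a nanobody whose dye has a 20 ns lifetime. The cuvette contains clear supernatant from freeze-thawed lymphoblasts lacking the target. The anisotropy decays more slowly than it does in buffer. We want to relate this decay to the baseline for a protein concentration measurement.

Rotation with correlation time θ gives r(t) = r0 exp(−t/θ). Weighting by fluorescence, exp(−t/τ), and averaging gives r = r0/(1 + τ/θ). For r0 = 0.4 and τ = 20 ns, lengthening θ from 9 to 13.5 ns raises r from 0.12 to 0.16 without any target.

Soluble DNA and RNA survive centrifugation and can lengthen θ, possibly through viscosity or dye binding. Therefore, digest with Benzonase-type nuclease and 5 mM MgCl2 for 90 minutes at 37 °C, spin, and compare with a no-enzyme incubation. Extend digestion until the baseline plateaus before blaming optics or calculating detection limits.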